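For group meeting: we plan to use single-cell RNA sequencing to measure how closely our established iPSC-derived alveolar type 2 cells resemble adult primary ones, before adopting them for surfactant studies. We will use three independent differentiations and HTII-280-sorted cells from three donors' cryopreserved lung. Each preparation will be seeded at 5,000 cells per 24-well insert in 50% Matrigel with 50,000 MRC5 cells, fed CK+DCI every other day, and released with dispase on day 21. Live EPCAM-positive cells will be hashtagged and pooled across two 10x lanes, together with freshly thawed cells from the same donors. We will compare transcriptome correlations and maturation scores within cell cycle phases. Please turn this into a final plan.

Our first worry would be that three weeks in culture pulls primary cells away from their adult state, making the iPSC-derived cells look closer than they are. The freshly thawed cells from the same donors let us see that drift, so it is covered. Pooling hashtagged samples across both lanes handles lane effects, EPCAM sorting should remove nearly all fibroblasts, and comparing within cell cycle phases limits the chance of mistaking proliferation for immaturity. Three preparations per source will only resolve large differences, but those are the ones that would affect adoption.

What about giving everything the same culture? It looks fair, but sparse seeding with a tenfold excess of MRC5 cells is a format built around primary cells, which benefit from stromal support. Using it as common ground assumes that it leaves the iPSC-derived cells more or less as they were. Those are normally maintained in CK+DCI without feeders, at much higher density, and passaged about every two weeks. Fibroblast signals and three weeks of outgrowth from sparse cells could lower their surfactant programme or push some towards transitional or airway-like states. We cannot be sure of the size or even the direction of that effect.

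If it happened, nothing in the present design would reveal it. We have a before and after for the primary cells, but only an after for the cells we are judging. We could reject a good model because of the co-culture, or approve a state that our surfactant experiments will never use.

We will run the plan with one addition: a feeder-free sample from each of the three differentiations, grown at the density and harvest age intended for surfactant work, timed for the same collection day, and hashtagged into both lanes. That makes twelve samples. Adoption will rest on how those feeder-free cells compare with the freshly thawed adult cells, with the co-cultures showing how much of the gap depends on environment.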